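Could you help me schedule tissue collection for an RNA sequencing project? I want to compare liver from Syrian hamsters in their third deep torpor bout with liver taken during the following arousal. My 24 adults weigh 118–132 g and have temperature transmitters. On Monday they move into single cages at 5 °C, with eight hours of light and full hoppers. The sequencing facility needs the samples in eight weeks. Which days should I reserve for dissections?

Plan to cut the food after three weeks of cold. With full hoppers, onset takes roughly three months and you will probably miss your deadline, whereas scarcity brings it to about day 31.

Get approval for restriction in the cold, including weight-loss and bout-length limits for rewarming and refeeding. Feed normally through day 20, keeping weights at 115–135 g. Don't trim this stage, as repeated arousal seems to depend on it. Then remove hoards, spare the nests, and offer 10 g, 5 g the next day, and 3 g daily afterwards, always with water. Chow and seeds differ in energy, so pilot one. The timing rests on one laboratory's experience.

Keep weeks six to eight flexible. Read temperatures at least every 90 minutes and sample each animal only after two spontaneous rewarmings. Watch torpid animals' breathing for five minutes daily, and call the vet immediately if you see none.

Both groups will be underfed, which affects liver expression. If that confounds your question, keep full feeding and postpone sequencing.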